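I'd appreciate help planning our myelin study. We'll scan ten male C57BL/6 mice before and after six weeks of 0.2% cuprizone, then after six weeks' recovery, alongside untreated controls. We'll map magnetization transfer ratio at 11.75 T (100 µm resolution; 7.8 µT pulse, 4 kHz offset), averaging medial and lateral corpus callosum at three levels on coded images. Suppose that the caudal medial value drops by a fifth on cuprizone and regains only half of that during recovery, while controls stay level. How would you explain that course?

Let's start with what we're measuring. The ratio reflects exchange between water and macromolecules, and myelin supplies much of that pool in white matter. Cuprizone kills oligodendrocytes, and the caudal medial callosum is among the most heavily demyelinated regions at six weeks in this strain. Both place and timing fit, while level controls argue against ageing or scanner drift.

Could something else lower the ratio by a fifth? Oedema and glial infiltration dilute the macromolecular pool, and changes in T1 alter the ratio too, including through direct water saturation. We should expect some contribution, but for these to explain the whole fall, myelin would have to be largely spared where this regimen reliably strips it. They mainly stop us converting the ratio into a percentage of myelin.

We should also consider partial volume, since the callosum is only a few voxels thick and can change thickness with treatment. Neighbouring grey matter differs too little for a slight boundary shift to produce this drop. Fluid would need to newly occupy roughly a fifth of our region, which should be visible and avoidable if we sample the tract's core.

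So we would explain the course as demyelination followed by partial remyelination. After withdrawal, precursor cells mature into oligodendrocytes and rewrap axons, but the new sheaths are typically thinner, some axons remain bare or are lost, and gliosis lingers. The ratio therefore settles about 10% below baseline, which need not mean that exactly half the lost myelin has returned. Terminal myelin and glial staining, ideally with electron microscopy, would apportion that remaining deficit.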